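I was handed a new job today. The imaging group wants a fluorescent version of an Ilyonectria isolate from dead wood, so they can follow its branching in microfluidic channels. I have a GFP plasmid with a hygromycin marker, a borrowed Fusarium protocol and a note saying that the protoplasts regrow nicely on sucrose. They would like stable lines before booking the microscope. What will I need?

A transformant colony appears only when a protoplast survives PEG, takes up DNA and rebuilds its wall. My note covers just the rebuilding, so sucrose could still fail in the transformation buffer, as could the borrowed sorbitol. In Ilyonectria, mannitol can give tens of times more transformants, or the only ones. Nobody knows why.

I'll make STC from 20 g mannitol, 0.735 g CaCl₂·2H₂O and 5 mL of 1 M Tris-HCl (pH 8.0), with water to 100 mL, and prepare 40% PEG4000 in it. That is close to saturation, so I'll warm it and watch for crystals.

I'll digest 72-hour mycelium for 2–3 hours at 30 °C with 20 mg/mL driselase and 10 mg/mL lysing enzyme in 0.7 M NaCl. Younger cultures yield less, and lysing enzyme alone may release nothing.

Next I'll mix 10 µg plasmid with 200 µL protoplasts at 2 × 10⁷/mL in STC, leave them on ice for 30 minutes, slowly add 1 mL PEG solution and wait another 30 minutes. Recovery is overnight at 20 °C in TB3 (3 g yeast extract, 3 g casein hydrolysate and 220 g mannitol per litre). I'll embed in TB3 agar with 10 µg/mL hygromycin, then subculture at 25 µg/mL.

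The support for this recipe is narrow, so I'll run all three sugars against 20%, 40% and 60% PEG in triplicate, with identical protoplasts, DNA and plates, and let transformant counts decide. Changing one factor alone could miss the working pair. I'll add equimolar sucrose too, since 200 g/L is only 0.58 M against 1.10 M for the others.

Sucrose plates get a separate test, with percent regeneration calculated as 100 × (colonies with osmoticum − colonies without) / protoplasts plated. After six subcultures, I'll check PCR and fluorescence against the wild type.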